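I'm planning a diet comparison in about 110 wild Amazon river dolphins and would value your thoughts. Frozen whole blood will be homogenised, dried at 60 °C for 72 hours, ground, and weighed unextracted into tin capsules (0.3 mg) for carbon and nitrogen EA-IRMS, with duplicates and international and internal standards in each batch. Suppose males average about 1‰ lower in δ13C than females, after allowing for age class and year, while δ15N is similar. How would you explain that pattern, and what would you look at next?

The likeliest explanation is that the sexes feed at a similar trophic level but draw on different carbon sources, through different habitats or prey. Males would be getting more carbon from 13C-depleted food webs, such as those based on phytoplankton, or females more from enriched sources such as C4 floating grasses. That is plausible in a species whose females and calves use floodplain habitats more than males do.

Lipid is also depleted in 13C, and your samples are unextracted, but it makes up only a few percent of dried blood at most. With lipid roughly 6 to 8‰ below protein, males would need about 15% more of their blood carbon in lipid to produce your difference. That is unrealistic, so the ecological reading stands.

Next, I would sample prey fish from channels, lakes and flooded forest in the same season, since blood reflects the preceding weeks to months. Those baselines, together with capture locations and body length, would help separate habitat use from size-related prey choice.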